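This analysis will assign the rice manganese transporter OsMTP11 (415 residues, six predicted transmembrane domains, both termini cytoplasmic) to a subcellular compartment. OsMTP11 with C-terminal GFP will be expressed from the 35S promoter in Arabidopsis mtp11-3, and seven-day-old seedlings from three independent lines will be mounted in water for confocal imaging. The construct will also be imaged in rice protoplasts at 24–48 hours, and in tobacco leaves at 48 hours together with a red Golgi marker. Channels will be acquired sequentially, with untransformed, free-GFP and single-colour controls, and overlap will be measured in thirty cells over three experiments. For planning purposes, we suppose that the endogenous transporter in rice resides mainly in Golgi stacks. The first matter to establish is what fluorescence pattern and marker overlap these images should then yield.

A C-terminal GFP could impair transport, but it would mislead this analysis only if it altered targeting. It sits on a cytoplasmic end, outside the membrane spans, where folding and sorting are likely to tolerate it, and reduced transport alone need not move the protein. We therefore expect the fusion to follow the endogenous transporter. Arabidopsis cells and rice protoplasts should show numerous mobile cytoplasmic puncta, roughly a micrometre across, unlike the diffuse cytosolic and nuclear signal of free GFP. In tobacco, most green puncta should coincide and move with the red marker, without a continuous plasma membrane or tonoplast outline. That pattern will assign OsMTP11 mainly to the Golgi.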